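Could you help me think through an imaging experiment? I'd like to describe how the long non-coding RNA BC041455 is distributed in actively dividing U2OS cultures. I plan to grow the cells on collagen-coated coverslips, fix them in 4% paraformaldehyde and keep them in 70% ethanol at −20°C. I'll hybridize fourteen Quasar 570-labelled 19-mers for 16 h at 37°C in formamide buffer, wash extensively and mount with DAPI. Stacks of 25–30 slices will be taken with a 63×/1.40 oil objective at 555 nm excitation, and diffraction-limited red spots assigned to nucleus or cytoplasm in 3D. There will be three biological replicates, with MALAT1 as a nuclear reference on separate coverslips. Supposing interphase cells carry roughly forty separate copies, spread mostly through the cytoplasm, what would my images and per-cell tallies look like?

The main thing to weigh is brightness. Fourteen singly labelled oligos give roughly a third of the signal of a full-sized probe set, and some will not bind. Counting would fail if so few bound that transcripts resembled stray probes or autofluorescence. However, even eight to ten dyes in one spot should be detectable in flat U2OS cells with a 1.40 objective and a sensitive camera. I would expect some undercounting rather than a lost pattern. A no-probe coverslip and a spot-intensity histogram will help set the threshold, since the abundant MALAT1 says little about sensitivity.

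Cell division also matters, because mitotic cells lose their nuclear envelope and may round up beyond your stack. They should make up only a few percent of the culture, so identify them by DAPI and score them separately. At roughly 0.3 µm spacing, your slices should cover most interphase cells.

You should therefore see a few dozen modestly bright, well-separated red dots per interphase cell, mostly outside the DAPI outline, with a handful inside and occasionally a brighter transcription site. Forty copies are far too few to crowd a cell this size. As a rough estimate, tallies should average 25–40, with perhaps three-quarters or more cytoplasmic, and vary appreciably with cell size and cycle stage. Spots just above or below the nucleus will occasionally be misassigned, without altering the conclusion. MALAT1 should show bright nuclear speckles, contrasting clearly with the dispersed, mainly cytoplasmic BC041455.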